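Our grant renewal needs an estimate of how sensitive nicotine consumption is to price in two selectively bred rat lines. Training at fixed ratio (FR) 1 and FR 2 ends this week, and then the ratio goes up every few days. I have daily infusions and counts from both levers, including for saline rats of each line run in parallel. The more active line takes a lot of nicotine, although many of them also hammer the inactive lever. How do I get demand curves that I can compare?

Most people would select the rats passing both intake and lever criteria at FR 2 and fit curves to those. Your active line would then be represented only by its quickest discriminators. The others may be reinforced by nicotine yet have little reason to choose a lever while it is so cheap.

Settle who belongs in the curves before fitting them.

1. For each line, compute saline mean + t × SD/√n over rolling three-session windows, where n counts controls and t is the 95% value for n − 1 degrees of freedom.
2. Escalate all catheter-patent rats whose mean infusions in those sessions exceed it, including the indiscriminate pressers.
3. Decide in advance which escalation sessions will be scored. Rats that first make twice as many active as inactive presses there join the early acquirers. Falling intake does not disqualify them, since that decline is what you are measuring.
4. Fit consumption against price for early and late acquirers together, omitting rats that never discriminate.

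The evidence for this is slim. Refit with early acquirers alone, and tell reviewers whether the line comparison changes.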